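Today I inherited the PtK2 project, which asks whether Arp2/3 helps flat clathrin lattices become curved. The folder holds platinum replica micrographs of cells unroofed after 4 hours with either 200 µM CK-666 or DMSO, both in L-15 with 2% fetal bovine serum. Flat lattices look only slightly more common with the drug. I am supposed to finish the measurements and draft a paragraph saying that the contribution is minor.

That 2% serum sounds low, but it is enough for abundant branched actin to outlast CK-666. The weak effect may reflect weak inhibition. I'll first tally how many lattices still touch branched networks in these micrographs. If many do, I'll rerun with about 18 hours at 0.1% serum, followed by the same 4-hour, 200 µM dose at 0.1%. Vehicle cells must be starved alongside, since that alone favors flat lattices. The paragraph can wait until the new images show networks present in controls and absent from most treated lattices.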